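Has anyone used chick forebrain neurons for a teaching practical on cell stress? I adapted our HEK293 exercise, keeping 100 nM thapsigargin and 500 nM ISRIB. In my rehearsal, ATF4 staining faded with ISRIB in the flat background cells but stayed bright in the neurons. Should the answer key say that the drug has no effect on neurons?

Measure protein synthesis before writing that. Rat cortical neurons at those doses can retain ATF4 while ISRIB partly restores their translation, even though surrounding cells and HEK293 cells lose the signal. Staining alone can therefore hide a response. Results vary by lab, so check your chick cultures with homopropargylglycine click labeling in MAP2-positive cells, comparing vehicle, stress, and stress plus ISRIB. More labeling than with stress alone means the drug acts there. Include a PERK inhibitor too, which acts differently and should dim the neuronal ATF4.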